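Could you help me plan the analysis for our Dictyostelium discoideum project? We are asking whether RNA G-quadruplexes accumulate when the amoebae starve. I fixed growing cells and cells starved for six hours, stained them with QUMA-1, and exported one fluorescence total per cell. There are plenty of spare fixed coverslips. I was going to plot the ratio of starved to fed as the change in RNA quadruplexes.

Find out what the dye is binding before you take that ratio. Dictyostelium is very A/T-rich, like Plasmodium falciparum, where much QUMA-1 staining appears to come from DNA. That evidence is thin and may not extend to amoebae, but your spare coverslips can test it.

1. Permeabilise coverslips from both conditions. Incubate for one hour at 37°C with DNase (about 0.12 U/µl), RNases A and T1, both treatments, or buffer.
2. Apply 1 µM QUMA-1 and DAPI, leaving an extra coverslip unstained. Check that DNase has removed the nuclear DAPI signal.
3. Measure nucleus and cytoplasm separately. Match cells for DNA content where possible, since starvation can change it.
4. Estimate the share each enzyme removes as (buffer-only − digested)/(buffer-only − unstained). Anything surviving both suggests nonspecific binding or incomplete digestion.
5. Compare fed and starved cells using only the RNase-sensitive, DNase-resistant signal, and call it candidate RNA quadruplex signal.

The last step matters most, because your present totals could shift through a change in DNA alone.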